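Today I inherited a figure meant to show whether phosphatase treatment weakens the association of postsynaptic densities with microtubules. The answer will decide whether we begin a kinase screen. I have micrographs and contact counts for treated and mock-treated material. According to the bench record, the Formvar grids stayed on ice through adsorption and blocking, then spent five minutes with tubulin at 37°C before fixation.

Before calculating a treatment effect, I need to know how much contact occurs without binding. These grids never saw blocker at the assay temperature, and such film can trap microtubules when warm. Chance overlaps in both groups could make a real loss of association look minor. There is no established correction factor, so the screen should wait for a repeat.

I will keep the cold blocks, rinse, and give every grid 10% goat serum for 15 minutes at 37°C, with protease inhibitors at 1:100 to protect the densities. A short rinse and tubulin come next. Merely equilibrating in warm buffer would not cover any sites that warming reveals.

Because the benefit has little quantitative backing, I will measure filaments per random field on three kinds of blank: unblocked to prove assembly, cold-blocked to gauge the inherited background, and cold-plus-warm-blocked to confirm nearly clean film. If that film remains littered, I will block longer at 37°C and recheck.

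The figure will show both treatments alongside size-matched latex beads carried through the same blocks.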